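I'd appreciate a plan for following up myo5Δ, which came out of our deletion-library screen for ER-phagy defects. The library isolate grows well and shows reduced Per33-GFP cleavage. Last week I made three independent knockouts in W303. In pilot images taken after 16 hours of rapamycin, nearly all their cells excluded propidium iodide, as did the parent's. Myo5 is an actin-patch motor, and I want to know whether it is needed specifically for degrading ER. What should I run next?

Your new knockouts exclude propidium iodide after the full 16 hours, and that settles the choice of assay. Trouble arises when a library strain owes its health to suppressors, so that a remake dies during treatment. That is a real concern for severe actin-patch defects, including loss of End3 or both type I myosins. Your cells retain Myo3, and you have checked survival in fresh isolates. Go ahead with the usual overnight experiment.

1. Grow the parent and all three verified knockouts, each carrying Per33-GFP, to early log phase. Include an autophagy-deficient strain, such as atg1Δ, to define background cleavage.

2. Collect untreated samples, then split each culture between 200 ng/mL rapamycin and vehicle. Keep medium, temperature and starting density matched, and dilute the vehicle cultures as needed so that they do not starve.

3. Harvest equal amounts of cells at 16 hours. Prepare extracts and blot for GFP, keeping both the fusion and the free GFP band within the detector's linear range.

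4. For each lane, calculate free GFP / (free GFP + fused GFP). Divide this fraction by that of the treated parent on the same blot. Repeat with independent cultures on separate days.

5. Measure bulk autophagy in the same backgrounds, using Pho8Δ60 activity or GFP-Atg8 cleavage. You need this comparison because a general autophagy failure would also reduce cleavage of your ER reporter.

6. Restore MYO5 on a low-copy plasmid and check for rescue against an empty-vector control, which ties the phenotype to the deletion.

If all three isolates cleave less Per33-GFP, bulk autophagy is intact, and the plasmid restores cleavage, you have good support for a selective role. If they cleave it normally, check the library isolate's genotype and consider a background difference.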